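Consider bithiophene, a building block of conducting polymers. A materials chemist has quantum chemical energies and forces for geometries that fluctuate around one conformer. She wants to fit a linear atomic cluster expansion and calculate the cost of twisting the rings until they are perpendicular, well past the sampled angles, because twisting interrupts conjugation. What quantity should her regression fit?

Most people would first fit deviations from the mean energy. To see what that assumes, write the model as

E(R) = Σ N_Z ε_Z + Σ c_k B_k(R),

where N_Z counts atoms of element Z, ε_Z is its one-body energy, and the interaction functions B_k of geometry R have coefficients c_k.

Separate all the atoms. Every B_k vanishes, leaving Σ N_Z ε_Z. Centering equates this with the mean molecular energy, implying zero binding.

The data, however, arise as

E(R) = Σ N_Z E0(Z) + E_bind(R),

where E0(Z) is the isolated-atom energy and E_bind vanishes at separation. Setting ε_Z = E0(Z) makes the limits agree, giving

Σ c_k B_k(R) = E(R) − Σ N_Z E0(Z).

She should thus compute ground-spin-state atoms with unchanged settings and fit this uncentered difference, together with forces, allowing no intercept.

Because the coefficients must now build a deep well, the surface changes shape outside the data. That plausibly explains why it climbs along unsampled twists where a centered fit, despite marginally better test errors, can fall. The algebra guarantees only the separated limit, so she should verify the twist with reference calculations.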